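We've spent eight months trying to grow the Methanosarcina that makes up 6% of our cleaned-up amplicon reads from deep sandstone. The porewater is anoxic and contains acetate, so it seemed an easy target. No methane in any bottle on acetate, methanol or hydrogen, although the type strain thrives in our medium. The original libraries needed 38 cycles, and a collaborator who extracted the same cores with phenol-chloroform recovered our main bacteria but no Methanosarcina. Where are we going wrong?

Your culturing is probably fine, and I suspect the Methanosarcina was never in the sandstone. Needing 38 cycles suggests so little template that contaminating DNA could easily supply 6% of reads, and an independent extraction recovered your main bacteria without it. Methanogens can turn up in extraction blanks, so suitable porewater doesn't make this one a resident. Cleanup can miss such contaminants because published lists are mostly bacterial and single blanks catch them inconsistently. I'd pause new enrichments.

The likeliest sources are your extraction kit and your own type strain, if it was in the lab when the libraries were made. Compare the ASV with that strain's 16S copies today. An exact match suggests carryover, though short fragments can't prove it. Also check the raw blanks, which only count if their primers could detect archaea, and whether the ASV follows kit lot or rises as DNA yield falls. Use unfiltered reads, since removing other taxa inflates its share.

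The less likely explanation is that your collaborator missed it, through primers with poor archaeal coverage or lysis too gentle for Methanosarcina aggregates. Ask which primers they used and whether they bead-beat.

To settle it, extract interior core by both methods, away from your cultures, using the original kit lot if possible and a fresh one. Include at least three blanks for each, plus a core portion spiked with a little type strain, handled last, to prove recovery. Run Methanosarcina 16S or mcrA qPCR on these and both labs' original extracts, and sequence the positives. The same sequence at similar copy numbers in kit blanks and cores points to reagent contamination, so change kits and drop the ASV. Signal only in your old extracts or libraries also indicates contamination.

If both methods find it well above blanks, the cells may be dead, damaged by oxygen in storage, or unsuited to your medium. Only then would I try fresh core slurries at in situ temperature and salinity with 1 to 5 mM acetate, using carbon-13 label to detect slow activity.

Keep the existing bottles, since that costs little, and check porewater sulfate and methane. Acetate can persist precisely because little is consuming it.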